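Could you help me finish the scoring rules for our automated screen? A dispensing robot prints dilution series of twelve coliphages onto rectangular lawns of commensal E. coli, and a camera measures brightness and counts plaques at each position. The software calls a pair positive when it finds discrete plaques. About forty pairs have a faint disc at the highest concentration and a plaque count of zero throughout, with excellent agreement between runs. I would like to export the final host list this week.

Those forty faint discs are being given the same score as untouched lawns. Your camera detects infection that spreads far enough through agar to make a plaque, and a phage can release progeny without achieving that. Lowering the brightness threshold will not help, because depolymerases and lysis from without also leave discs. Each of these effects can repeat perfectly between runs.

Add an "undetermined" category, then have the robot resolve it in deep-well blocks.

1. Dispense exponential-phase cells for each flagged pair and add phage at a multiplicity of 0.1. Include wells with phage alone, each isolate alone, and phage with its propagation strain.
2. Sample at once and after 24 hours of shaking at 37 °C.
3. Filter the samples and print their dilutions onto the propagation strain, where progeny can be counted.
4. Compute log10(final titre / starting titre) for duplicate wells in two independent runs.

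Export a pair as a broth-confirmed host when its increase consistently exceeds both titration error and any shift in the phage-only wells. Anything untested by your deadline should stay undetermined.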